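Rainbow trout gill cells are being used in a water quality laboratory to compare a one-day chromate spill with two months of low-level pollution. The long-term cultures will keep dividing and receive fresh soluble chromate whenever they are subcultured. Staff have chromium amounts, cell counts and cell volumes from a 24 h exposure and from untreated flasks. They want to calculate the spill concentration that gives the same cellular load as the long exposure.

Each load is the chromium in a digest divided by total cell volume, less the untreated value. Let A be the 24 h load at test dose d.

If uptake stayed constant and only division diluted the trapped metal, a fraction f of the concentration would carry over each day. Loads would sum as A(1 + f + f² + …), approaching A/(1 − f). This always exceeds A.

Yet passaged cultures can finish below A. Human A549 cells can level off around A/3 despite renewed dosing and reduced growth. That figure is thinly supported and cannot be transferred to trout, but it shows that the series is an unsafe forecast, since later days need not contribute what the first did.

Replace the sum with an observed load B. Measure weekly for two weeks, continuing if it still drifts, at constant harvest density, medium volume and delay after dosing.

If one-day loading is proportional to dose, a dose x produces Ax/d. Setting this equal to B gives x = dB/A, which is below d whenever B is below A. Test concentrations around x at the long-term cultures' density, interpolate, and verify the match in parallel flasks at the final harvest.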